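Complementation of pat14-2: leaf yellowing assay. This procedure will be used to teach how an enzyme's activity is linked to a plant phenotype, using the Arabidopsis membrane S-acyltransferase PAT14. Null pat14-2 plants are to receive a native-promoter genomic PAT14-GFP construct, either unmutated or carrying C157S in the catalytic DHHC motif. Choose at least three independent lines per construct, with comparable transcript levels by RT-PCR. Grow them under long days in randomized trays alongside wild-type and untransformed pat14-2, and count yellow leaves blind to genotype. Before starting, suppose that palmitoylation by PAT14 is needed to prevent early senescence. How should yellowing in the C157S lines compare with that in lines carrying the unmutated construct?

The DHHC cysteine carries the acyl group before its transfer to a substrate, and serine cannot effectively replace it. Because pat14-2 is null, the transgene is the only source of PAT14 activity. Could an insertion site or weak expression mimic failed rescue? That is unlikely across three independent lines with comparable transcript levels, and the unmutated construct controls for the shared GFP tag. If palmitoylation is needed to prevent early senescence, only the active enzyme can restore normal timing.

The C157S lines should therefore yellow earlier and have more yellow leaves at a given age, resembling untransformed pat14-2, while lines carrying the unmutated construct should resemble wild type.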